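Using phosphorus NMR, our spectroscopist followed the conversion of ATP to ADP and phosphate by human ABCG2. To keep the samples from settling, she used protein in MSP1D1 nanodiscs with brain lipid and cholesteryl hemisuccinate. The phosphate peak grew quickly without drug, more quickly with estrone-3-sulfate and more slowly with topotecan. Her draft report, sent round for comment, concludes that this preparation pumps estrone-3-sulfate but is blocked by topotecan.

The telling detail is the rapid drug-free turnover in nanodiscs. Against that baseline, a transported drug can reduce hydrolysis, whichever instrument records it. Topotecan-loaded ABCG2 probably closes more slowly, falling behind the empty protein in discs while outpacing it in liposomes. Estrone-3-sulfate speeds up both systems.

She should replace "blocked" with "slowed," add a Ko143 sample to see what blockade looks like, and compare absolute rates in proteoliposomes, where topotecan should stimulate. Any claim about pumping needs a direct uptake measurement. The closure explanation comes from structural snapshots and should remain tentative.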